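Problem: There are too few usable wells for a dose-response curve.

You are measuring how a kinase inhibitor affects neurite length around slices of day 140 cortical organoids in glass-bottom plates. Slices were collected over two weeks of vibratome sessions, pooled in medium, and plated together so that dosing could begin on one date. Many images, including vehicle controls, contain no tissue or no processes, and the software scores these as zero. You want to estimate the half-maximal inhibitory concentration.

**Likely cause:** The slices were stockpiled. Floating for as little as a few days can prevent attachment to coated glass, and an unattached slice scores zero whatever the drug does. Fitting those zeros confuses adhesion with neurite growth, while dropping them leaves a small, selected sample. Repeat the assay with every slice plated on the day it is cut.

**Remedy:**

1. Hold your stock as whole organoids, preferably small ones. If sectioning needs several days, make each day a separate plate containing vehicle and all doses, to be read about five days later.
2. Begin any viral labelling 48 hours before sectioning, on intact tissue.
3. Prepare wells with 0.1 mg/mL poly-D-lysine overnight, then rinse and dry. On the day, coat for an hour at 37°C with Matrigel or with equal parts 50 µg/mL laminin and 100 µg/mL collagen IV. Finish with a saline rinse.
4. Embed in 3% low-melt agarose and slice at 200–250 µm under ice-cold buffered saline.
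5. Limit incubator recovery to 1–3 hours, then transfer with a wide-bore tip and add medium carefully.
6. Accept any slice with a healthy border. Keeping organoids whole allows some necrosis, but the core usually detaches and leaves a ring capable of sticking and sprouting.
7. At the two-day medium change, record which slices are anchored and randomise those to treatments. This separates failed plating from drug effects.
8. Expect control outgrowth within roughly four days of plating. Stain to exclude astrocytic processes, measure neurites from the outer edge, and normalise to each plate's vehicle wells before fitting.

**If the problem persists:** Verify the actual interval from blade to well before trying other coatings. Attachment rates and the tolerable delay are not established, so pilot one plate to judge how many spares you need. Allow a holding period only after checking it against same-day slices from that batch.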